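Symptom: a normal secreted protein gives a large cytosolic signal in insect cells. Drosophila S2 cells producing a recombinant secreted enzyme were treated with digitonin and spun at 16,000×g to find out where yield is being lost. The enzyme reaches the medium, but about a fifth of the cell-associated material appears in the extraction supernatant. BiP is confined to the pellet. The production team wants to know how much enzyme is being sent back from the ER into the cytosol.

The telling detail is that the enzyme is secreted, so some is always in transit between the ER and Golgi. Its small carrier vesicles stay suspended at 16,000×g. BiP largely remains in the ER and can miss them. One fifth is therefore a ceiling on the free enzyme extracted.

To resolve this, titrate digitonin for S2 cells and repeat the extraction. Keep the first pellet and a sample of supernatant, then clear the rest at 100,000×g for 30 minutes at 4°C. Check that Hsp90 stays soluble and that the fly counterpart of ERGIC-53 sediments. Expose both supernatants to trypsin, starting at 0.3 mg/ml for an hour at 4°C, with parallel Triton X-100 samples to prove digestibility. Free enzyme is digested without detergent, while vesicle cargo survives.

Using matched cell equivalents, divide the cleared supernatant signal by the sum of that signal and both pellets. Vesicles could explain little or all of the original band. The supporting evidence is qualitative and comes from one human cell line, so let these controls decide for S2 cells.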